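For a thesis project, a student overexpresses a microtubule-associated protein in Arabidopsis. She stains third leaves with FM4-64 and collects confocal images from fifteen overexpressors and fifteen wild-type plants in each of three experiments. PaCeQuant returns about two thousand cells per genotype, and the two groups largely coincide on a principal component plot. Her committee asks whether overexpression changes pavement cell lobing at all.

**1. What is the usual next analysis, and where does it fail?**

Most people would test circularity and solidity directly from the exported table. That can reveal shifts hidden in a principal component plot, but it inherits any gaps in the table. PaCeQuant can under-detect large cells with elaborate lobes. If overexpression produces more of these, their absence shrinks the apparent effect, however many cells remain and however good the test. Even a clearly separated, weakly lobed control would not show that increases are detectable.

**2. What data does she need?**

Above all, she needs cells chosen without PaCeQuant's involvement. After overlaying its outlines and recording the number and appearance of missed or split cells per genotype, she should have the raw images anonymized. She then draws one diagonal per field and traces in ImageJ every complete, in-focus cell that meets it. Her fifteen plants per genotype should supply 60 to over 100 cells in each experiment.

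For each tracing she records area, circularity as 4π × area / perimeter², and solidity as area / convex hull area. Stronger lobing usually reduces the last two.

She then plots both methods' distributions for each genotype, looking for automated tails that stop short at high area or low circularity. The diagonal itself enriches for big cells, so she also checks whether traced cells that PaCeQuant missed differ from those it found. Different values for the very same cell indicate a difference in boundary drawing.

**3. How should she answer the committee?**

She should calculate the genotype effect twice, once per method, with the plant as the unit of replication. Shape-dependent detection or conflicting estimates mean that the semi-manual values take priority. Automated lobe numbers, widths and the plot then describe just the detected subset. Nearly complete, accurate detection with agreement across shapes would justify keeping the automated analysis.

She can answer "no change" only when the independent sample's confidence interval excludes a biologically meaningful effect. The evidence for selective loss is slim and largely visual, so she should not assume that a hidden phenotype exists.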